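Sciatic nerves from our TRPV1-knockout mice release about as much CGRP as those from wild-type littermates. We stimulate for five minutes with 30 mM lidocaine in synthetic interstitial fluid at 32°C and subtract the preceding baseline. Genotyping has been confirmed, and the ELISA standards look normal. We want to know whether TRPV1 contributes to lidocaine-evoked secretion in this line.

Lidocaine-evoked CGRP release depends almost entirely on TRPA1 and TRPV1 at 10 mM, but not at 30 mM. The higher dose yields less from wild types and more from knockouts, because it engages a channel-independent pathway that partly uses internal calcium stores. Matching responses therefore cannot rule out a role for TRPV1.

Repeat on fresh nerves with one five-minute exposure to 10 mM (2.89 mg/mL lidocaine hydrochloride monohydrate, pH 7.4). Subtract baseline and compare genotypes by Mann–Whitney test. Expect TRPV1 loss to remove over 90% of the response.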